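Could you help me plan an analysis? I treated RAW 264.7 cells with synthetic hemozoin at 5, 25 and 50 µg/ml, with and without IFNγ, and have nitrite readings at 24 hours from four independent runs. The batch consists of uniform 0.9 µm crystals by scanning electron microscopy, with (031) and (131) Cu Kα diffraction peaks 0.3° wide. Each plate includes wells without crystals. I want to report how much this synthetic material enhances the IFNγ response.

The nitric oxide response to a given mass of hemozoin depends on the kind of crystals supplied. Aggregated nanocrystals from loosely controlled synthesis can roughly triple the IFNγ response in a mouse macrophage line, whereas parasite-sized crystals roughly double it. Your microscopy and narrow peaks establish parasite-sized material, so proceed as usual.

Within each run, divide nitrite with crystals plus IFNγ by nitrite with IFNγ alone. Confirm that crystals alone leave nitrite at baseline. Then report the mean ratio and its uncertainty across runs at each dose for your synthetic preparation.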